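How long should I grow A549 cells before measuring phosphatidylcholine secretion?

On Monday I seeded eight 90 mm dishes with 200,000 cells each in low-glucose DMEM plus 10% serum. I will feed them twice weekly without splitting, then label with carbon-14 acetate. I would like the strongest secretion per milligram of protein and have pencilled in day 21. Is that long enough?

Waiting three weeks for type II differentiation is common, but it takes you well past peak secretion. By then metabolism has slumped, phosphatidylglycerol synthesis is fading away and about one cell in three is dead or dying. Growth arrest, lipid droplets and returning surfactant protein A make that decline look like maturity.

Instead, add serum-free medium containing your acetate at 0.5 µCi/mL on day 5, and collect cells and medium on day 7. The optimum is only roughly established, so bracket it with days 4 and 10 if dishes allow.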